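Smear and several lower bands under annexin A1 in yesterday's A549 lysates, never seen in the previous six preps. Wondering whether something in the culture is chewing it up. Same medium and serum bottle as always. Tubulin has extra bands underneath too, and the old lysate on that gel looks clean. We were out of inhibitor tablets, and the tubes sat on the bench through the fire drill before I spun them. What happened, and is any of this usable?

Your lysates almost certainly degraded on the bench. Lysis releases proteases, and these had time at room temperature with no inhibitors. The extra tubulin bands show general proteolysis, while the clean old lysate clears the gel and antibodies. Annexin A1 has a particularly sensitive N-terminus, and nothing here points to your culture.

I wouldn't use these samples for quantification, cleavage analysis, phosphoproteins or pulldowns. Normalizing to tubulin won't rescue them, because proteins degrade at different rates, and adding inhibitors now won't undo the damage. They are good for a rough check that annexin A1 is present, but little else. If they are irreplaceable, boil them in sample buffer now and treat the results as qualitative.

Otherwise, repeat the prep with the same medium and serum. Rinse with cold PBS, lyse on ice for 15 to 20 minutes with fresh inhibitors, spin at about 14,000 g for 10 minutes at 4°C, and promptly boil a portion in sample buffer. Freeze the rest in aliquots at minus 80°C.

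If the tablets haven't arrived, 1 mM fresh PMSF plus 5 mM EDTA is a reasonable stopgap. For blots alone, you can scrape straight into hot SDS sample buffer, heat at 95°C for five minutes, and shear the DNA. Run it beside the old lysate, and I'd expect your usual clean band back.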